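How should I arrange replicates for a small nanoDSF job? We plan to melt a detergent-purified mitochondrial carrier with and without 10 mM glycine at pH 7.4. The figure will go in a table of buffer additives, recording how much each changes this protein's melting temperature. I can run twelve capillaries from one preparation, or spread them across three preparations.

A small glycine shift on a single carrier resembles a well-known false lead in substrate hunting. At 10 mM, glycine can raise the melting temperatures of carriers with unrelated substrates by up to about a degree, for unknown reasons. It misleads, though, only when the rise is taken to mean recognition. Your table records the size of the change, and a nonspecific degree counts there as fully as a specific one. Testing other carriers couldn't alter your entry.

Use three preparations, with two glycine capillaries and two blanks from each in the same run. Calculate one difference per preparation, and report the mean and standard deviation of those three values.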